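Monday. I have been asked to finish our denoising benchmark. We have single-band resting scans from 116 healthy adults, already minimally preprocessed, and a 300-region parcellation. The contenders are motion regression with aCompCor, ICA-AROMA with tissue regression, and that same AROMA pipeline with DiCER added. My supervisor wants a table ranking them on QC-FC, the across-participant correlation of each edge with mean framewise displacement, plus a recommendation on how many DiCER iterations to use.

Before booking cluster time, I should ask which of these gives the same answer twice. The aCompCor pipeline does, so it gets one run. The others begin with a randomly initialized ICA, which removes different components on each attempt. DiCER then fits different residuals and magnifies the discrepancy. Having 116 people won't cancel that. I should allow for mean QC-FC wandering by roughly 0.1, enough to reorder my table. Pinning the seed would hide the wandering, and bootstrapping a single run would miss it.

So the real job is about ten complete passes from the ICA onward.

1. I'll freeze the participant list, minimal preprocessing, parcellation and each variant's DiCER settings.
2. I'll run AROMA ten times per person with different logged seeds, checking that the components really change. A cache or default seed could give me ten copies.
3. Every pass gets freshly estimated tissue signals and DiCER regressors, then its own filtering and connectivity.
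4. I'll compute QC-FC within each pass, taking the signed mean and, since signs cancel, the median absolute value. Averaging the matrices beforehand would benchmark a different pipeline.
5. The table will give the mean, minimum and maximum of both summaries. I'll add passes until s/√K, the between-pass standard deviation over the square root of their number, is small against the gaps between contenders. Anyone running a pipeline once still faces its whole range.
6. Wherever a rival lands inside that range, I'll write that the order depends on the run. For sampling uncertainty, I'll bootstrap the run-averaged difference, using the same resampled people for both pipelines.

For the iteration question, I'll try one through five. In every pass I'll check the rank correlation of QC-FC with distance and a measure of retained signal, because extra iterations can tighten QC-FC while making other things worse. Any downstream analysis gets repeated per pass as well.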